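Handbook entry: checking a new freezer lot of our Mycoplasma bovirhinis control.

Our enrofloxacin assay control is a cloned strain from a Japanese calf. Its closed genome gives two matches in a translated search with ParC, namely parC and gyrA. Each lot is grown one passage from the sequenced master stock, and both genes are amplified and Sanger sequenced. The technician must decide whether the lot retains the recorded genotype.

Each trace comes only from DNA that the primers recognize. Japanese isolates commonly carry a divergent homolog, parC′, which needs its own reaction because it can hold a Ser80 substitution while parC reads wild type. This strain's complete genome has no such homolog, so the usual procedure applies.

1. Amplify gyrA and parC only, because there is no third target.
2. Compare both with the master sequence, especially GyrA 83 and ParC 80 (E. coli numbering), because paired changes predict low susceptibility.
3. Accept matching lots, because every relevant copy has been read.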